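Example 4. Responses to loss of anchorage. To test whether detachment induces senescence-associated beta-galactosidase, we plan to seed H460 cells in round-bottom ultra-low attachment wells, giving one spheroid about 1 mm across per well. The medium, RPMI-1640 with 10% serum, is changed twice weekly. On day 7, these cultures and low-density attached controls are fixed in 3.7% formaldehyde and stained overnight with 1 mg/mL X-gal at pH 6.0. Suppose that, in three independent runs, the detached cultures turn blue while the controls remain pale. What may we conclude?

I'll follow the blue from its source. It comes from ordinary lysosomal beta-galactosidase, which becomes detectable at pH 6.0 when abundant. That happens in senescence, but also in crowded or starved cells that can still divide. Oxygen penetrates only roughly 100 to 200 micrometres into tissue, so a 1 mm spheroid should have a growing rim, a quiescent, hypoxic layer and probably a necrotic core. My sparse controls experience none of this, so crowding and deprivation could explain the whole difference.

Next, the enzyme survives fixation and X-gal diffuses inward, perhaps leaving the centre unstained. The insoluble product stays where it forms. I then view it through dozens of cell layers and compare it with one, so even equally faint cells could give a blue spheroid and a pale monolayer.

I can conclude only that large spheroids stain more visibly than sparse attached cultures, which establishes neither induction by detachment nor senescence. To isolate anchorage, I'd compare single cells suspended in methylcellulose with sparse and confluent attached cultures, scoring staining per cell and checking viability. I'd also section spheroids before staining to locate the activity, and replate dissociated cells to test for lasting arrest.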